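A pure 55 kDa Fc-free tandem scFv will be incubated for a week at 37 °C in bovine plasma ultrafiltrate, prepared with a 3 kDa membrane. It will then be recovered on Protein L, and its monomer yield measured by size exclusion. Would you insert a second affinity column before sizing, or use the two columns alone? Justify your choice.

Model answer: Yield will be read from one peak, which would overstate it if the starting mixture supplied another protein of similar size. Whole bovine plasma can do so. Although Protein L is said not to bind bovine immunoglobulin, its eluates can contain IgG, albumin–product complexes and a kappa species near 50 kDa that runs with the monomer. One would then remove IgG on Protein G, collecting the Fc-free product in the flow-through, and check the fractions for kappa chains.

All of that requires bovine proteins in the sample. A 3 kDa membrane holds back IgG, albumin and even single 25 kDa light chains, so none reaches the incubation. Another affinity column would have nothing to remove. Use the two columns alone: capture on Protein L, elute with acid, neutralise promptly, and integrate the monomer peak.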